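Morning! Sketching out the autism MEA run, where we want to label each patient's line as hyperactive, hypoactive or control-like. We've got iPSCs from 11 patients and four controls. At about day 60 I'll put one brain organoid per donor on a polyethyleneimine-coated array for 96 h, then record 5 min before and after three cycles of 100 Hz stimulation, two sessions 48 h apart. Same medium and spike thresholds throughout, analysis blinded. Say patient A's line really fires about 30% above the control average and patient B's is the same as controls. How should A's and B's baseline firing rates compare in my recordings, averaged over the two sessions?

Morning! On paper, A should fire about 1.3 times as fast as B. But each line is represented by one organoid, and organoids from the same line can easily differ twofold or more through cell composition, maturity and electrode contact. That swamps 30%. Your second session measures the same organoid on the same array, so averaging keeps those differences, and blinding and fixed thresholds won't remove them.

So A is only modestly more likely than B to come out higher, and either could look hyperactive or hypoactive. To label individual lines, you'll need many organoids per donor across at least three differentiations, with numbers set from a pilot of within-line variation.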